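Dear colleague,

Seeing a mutant mouse balance on a rotating rod as long as its littermates, you might declare its coordination normal. Yet earlier sessions can hide a real deficit, possibly because the animal learns to compensate. A test loses force once its subject has had the chance to adjust.

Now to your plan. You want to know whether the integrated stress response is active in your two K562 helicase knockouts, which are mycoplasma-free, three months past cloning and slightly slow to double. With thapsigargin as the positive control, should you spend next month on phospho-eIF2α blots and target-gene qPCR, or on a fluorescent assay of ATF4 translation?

Your cells have also had time to accommodate their defect, and accommodation tends to quiet the usual signs. Those three months are their practice, though here the damping probably comes from feedback. Phospho-eIF2α, CHOP and other ATF4 targets can all look normal despite mild activation, and you'd wrongly report none. A strong thapsigargin signal says nothing about detecting so little.

Choose the fluorescent assay, which can reveal such activation, though the evidence is still slim. Place the red protein behind ATF4's two upstream open reading frames, and normalise to GFP from its own copy of the same promoter. Run flow cytometry on four separate days. Believe an increase if it recurs in both clones and retreats both with ISRIB (500 nM, 24 hours) and with the helicase restored.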